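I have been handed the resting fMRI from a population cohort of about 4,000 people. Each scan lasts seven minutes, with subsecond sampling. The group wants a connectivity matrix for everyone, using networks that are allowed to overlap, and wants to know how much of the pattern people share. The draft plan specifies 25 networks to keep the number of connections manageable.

The number I need to question is 25. Fewer edges sound easier to estimate, but one time course may capture only half of a broad network's variance, or less. Blending its distinct signals probably produces false edges that differ from person to person.

I'll smooth to about 5 mm FWHM and run stochastic PROFUMO at 25, 100 and 150 modes. The larger fits should retain the broad networks and add overlapping subcomponents, giving sparser and much more similar matrices even from these short scans.

Before comparing anything, I must count non-empty, non-artefactual modes in the group and in individuals. Classic PROFUMO can leave only about 40, and the stochastic version is no guarantee. I'll also avoid subject-level SVD reduction and keep cortical and subcortical smoothness uniform.

Then I'll compute Tikhonov partial correlations at 0.01, apply atanh, and correlate upper triangles between people. The group prior could inflate that agreement, so I'll repeat with time courses regressed without it. Cross-validated prediction of a trait outside our main analysis will settle the final dimensionality.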